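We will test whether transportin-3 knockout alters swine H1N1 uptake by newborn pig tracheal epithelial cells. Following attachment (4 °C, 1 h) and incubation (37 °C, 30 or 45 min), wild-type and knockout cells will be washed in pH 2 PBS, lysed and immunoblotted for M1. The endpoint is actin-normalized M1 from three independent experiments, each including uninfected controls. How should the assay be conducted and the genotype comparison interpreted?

I want M1 to represent incoming virus inside cells. It is abundant in virions, and little new M1 should be made within 45 minutes, so the timing suits that purpose.

My first concern is surface virus surviving the wash, which could mask reduced uptake. Low pH can also trigger hemagglutinin fusion, but a brief, ice-cold wash should allow little of that. I would check stripping with infected cells held at 4 °C throughout, since uninfected controls cannot reveal it. Their acid-washed signal should be small compared with that of warmed cells.

I also wonder whether impaired uncoating could preserve M1 in the knockout. Uncoating disperses M1, but a whole-cell lysate captures it either way. Substantial differential degradation would be needed to mislead me, which seems unlikely this early, especially if both times agree.

I would therefore proceed, binding the same high inoculum, roughly MOI 10 or more, to equally confluent monolayers. I would wash off unbound virus, add prewarmed medium, stop uptake on ice, acid-wash briefly and identically, neutralize and lyse. For each genotype, I would include 4 °C samples with and without acid washing to measure background and attachment, keeping M1 and actin within the linear range. Lower M1/actin in the knockout with equal attachment would indicate reduced or slower internalization. Similar values would indicate no substantial uptake defect, leaving fusion, uncoating and nuclear import open. Higher values would suggest greater uptake or retention.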